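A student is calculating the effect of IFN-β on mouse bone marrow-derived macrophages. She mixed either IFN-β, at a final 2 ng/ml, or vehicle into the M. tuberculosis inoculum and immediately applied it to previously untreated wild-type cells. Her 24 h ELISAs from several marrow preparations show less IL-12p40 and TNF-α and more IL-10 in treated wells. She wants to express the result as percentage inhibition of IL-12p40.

The IFN-β was in the inoculum, so the cells met cytokine and bacteria together. A head start of 8–12 h can turn suppression of IL-12p40 into enhancement despite increased IL-10. These cells had no head start, and the ordinary inhibition calculation applies.

Let B be the p40 concentration that one marrow preparation accumulates after infection alone. It reflects cell number, responsiveness and medium volume, which matched wells share. If IFN-β multiplies output by a factor f, the treated concentration is T = f × B. Dividing removes the shared baseline and gives f = T/B. The proportion lost is 1 − f, so:

Percentage inhibition = 100 × (1 − T/B).

She should calculate T/B for each preparation, average the logarithms because the effect is multiplicative, and convert the mean and its confidence limits back to percentage inhibition. A loss of around two thirds would be unsurprising.

Her lower TNF-α and higher IL-10 fit the usual suppressive response. She can report, as planned, that IFN-β added at infection inhibits IL-12p40 release.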